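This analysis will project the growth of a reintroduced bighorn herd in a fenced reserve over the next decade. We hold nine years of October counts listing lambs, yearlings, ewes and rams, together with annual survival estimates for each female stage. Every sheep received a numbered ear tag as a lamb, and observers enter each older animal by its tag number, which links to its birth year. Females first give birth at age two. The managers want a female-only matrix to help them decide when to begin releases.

Recruitment will be calculated as lambs per adult ewe. That ratio becomes unreliable when observers judge age by appearance and record a varying share of male and female yearlings as ewes. Such counts call for pooling all yearlings into the denominator and counting yearling females twice in the model. Here, each age comes from a tag linked to a birth year, so the ewe total contains only adults and no correction is needed.

For each October, we will calculate R = lambs / ewes aged two or older. Female lambs will equal 0.5 × R × A, where A is the modeled number of adult females in that same October.

With annual yearling and adult survivals SY and SA, the top row for lambs, yearlings and adults will be [0, 0.5 × R × SY, 0.5 × R × SA], using the following October's R. The first entry is zero because this year's lambs will only be yearlings by then, while surviving yearlings will have joined the adults. Before projecting, we will confirm that the formula returns the lambs in a year of known composition.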